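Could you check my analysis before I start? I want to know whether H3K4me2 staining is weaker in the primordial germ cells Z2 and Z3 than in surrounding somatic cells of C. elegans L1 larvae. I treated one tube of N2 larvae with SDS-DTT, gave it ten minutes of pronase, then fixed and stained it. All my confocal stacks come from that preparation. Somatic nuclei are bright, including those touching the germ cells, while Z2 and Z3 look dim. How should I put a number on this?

Your comparison lies within each animal, and every animal came from one strain in one tube. The bright nuclei beside Z2 and Z3 also show that antibody reached that part of the body, so you can quantify the images you have.

A fixed pronase time causes trouble when strains are compared. Some become permeable in 7 minutes and others need 15–30, so a slow strain can seem to lack signal unless each tube is digested until fragments and single cells begin to increase. Your experiment has no second strain to lag behind.

Identify the nuclei by position and a DNA stain or germ cell marker, so that H3K4me2 brightness does not guide your selection. In a single, unsaturated slice, measure the mean fluorescence of each germ cell nucleus and divide it by that of the nearest somatic nucleus. Average the two ratios to obtain one value per worm, and plot those values. Ratios consistently below 1 mean weaker germ cell staining. Confirm the finding in independently grown batches, as you would for any stain.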